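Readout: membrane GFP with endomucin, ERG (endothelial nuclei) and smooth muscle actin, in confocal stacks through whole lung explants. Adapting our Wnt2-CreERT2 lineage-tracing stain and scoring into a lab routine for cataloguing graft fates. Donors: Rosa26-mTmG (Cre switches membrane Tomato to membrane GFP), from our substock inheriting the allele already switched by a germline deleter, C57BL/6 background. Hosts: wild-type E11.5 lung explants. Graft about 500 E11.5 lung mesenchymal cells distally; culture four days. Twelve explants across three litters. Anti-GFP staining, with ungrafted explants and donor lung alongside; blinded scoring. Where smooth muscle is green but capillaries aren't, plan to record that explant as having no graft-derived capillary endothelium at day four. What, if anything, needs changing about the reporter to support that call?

If the graft makes smooth muscle but no capillary endothelium, GFP will outline actin-positive cells and be absent from endomucin-positive, ERG-positive cells. The same picture could mislead if donor endothelium were present but not visibly green.

Incomplete recombination could cause this in an inducible lineage trace. These donors, however, inherit the allele already switched, so every cell carries the GFP form, regardless of tamoxifen, Wnt2 expression or subsequent fate.

The allele must also be expressed in endothelium, which green smooth muscle alone does not establish. The mTmG reporter uses a broadly active CAG promoter at Rosa26 that functions in embryonic endothelium. Moreover, donor lung is stained alongside, so its capillaries directly test that cell type in this substock, and any weakness would be apparent before scoring. Four days of division will not dilute a continuously produced genomic label, and anti-GFP staining adds sensitivity.

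Thin donor endothelium might still be overlooked or confused with adjacent green mural cells. A membrane label suits such thin cells, while ERG and endomucin identify the nucleus and surface to which it belongs. Close apposition would also tend to make host capillaries look green, which is the opposite error. Whole-explant stacks avoid missing a patch between sections, and ungrafted explants establish background.

Finally, the graft might contain few endothelial precursors, or these might die in culture. Either would limit a claim about developmental potential, but the record concerns only what is present in that explant at day four, and would remain correct.

Nothing about the reporter needs changing. The planned staining and controls support the call as worded, and the routine can go ahead.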